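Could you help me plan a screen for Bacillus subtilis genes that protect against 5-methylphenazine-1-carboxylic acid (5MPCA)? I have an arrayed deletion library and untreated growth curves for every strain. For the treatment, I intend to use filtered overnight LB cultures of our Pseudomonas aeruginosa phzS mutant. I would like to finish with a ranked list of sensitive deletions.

Change the source first. That mutant's supernatant may contain almost no 5MPCA, so you could end up ranking sensitivity to unrelated secretions. Use Escherichia coli K-12 constitutively expressing plasmid-borne phzA-G, phzM and phzS frameshifted at nucleotide 998. Shake it overnight in LB at 30 °C, keeping selection if your library tolerates the antibiotic. Filter, then add fresh dithiothreitol to 5 mM to boost activity, after testing Bacillus's tolerance. Results differ between laboratories, so verify 5MPCA by LC-MS. Then rank deletions by aerated growth relative to identically treated empty-vector filtrate.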